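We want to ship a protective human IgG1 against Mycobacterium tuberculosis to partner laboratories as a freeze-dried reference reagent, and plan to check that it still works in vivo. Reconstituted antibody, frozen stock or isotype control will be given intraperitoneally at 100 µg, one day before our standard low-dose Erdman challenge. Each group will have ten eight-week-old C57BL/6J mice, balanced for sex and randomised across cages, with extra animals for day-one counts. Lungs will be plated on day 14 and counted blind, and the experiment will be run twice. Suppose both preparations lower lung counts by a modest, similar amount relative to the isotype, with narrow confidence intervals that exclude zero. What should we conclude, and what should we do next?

That result would show that the freeze-dried antibody still protects at this dose. Lung counts typically scatter by about 0.2 to 0.3 log, so twenty mice per treatment give a standard error of roughly 0.08 log on a difference, small enough to resolve a twofold or threefold reduction. Randomisation, blind counting and repetition make cage effects or an odd inoculum unlikely explanations, and a modest effect is reasonable for antibody alone against tuberculosis.

Using a human antibody should not undermine the comparison. Human IgG1 engages mouse Fc receptors, and any anti-human response would take a week or more to develop, after the early encounter with the bacilli. Day 14 also largely precedes T cell control in the lung. Aggregates from drying could conceivably stimulate innate defences, but they would have to replace the lost specific activity almost exactly to mimic the frozen stock, which seems improbable.

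The more credible risk is reading similar protection as equal potency. A 100 µg dose spread through two or three millilitres gives a few hundred nanomolar antibody, against an inoculum of perhaps a hundred bacilli. Even with much lower airway concentrations, the effect may be near its plateau, so a preparation that had lost half its activity could look the same. That would matter if you were assigning potency units, but your question is whether it still works.

Conclude that the reconstituted antibody reduces early lung burden comparably to frozen stock at 100 µg in this model. Ship the lot with that statement and the observed effect sizes, without further animal experiments.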